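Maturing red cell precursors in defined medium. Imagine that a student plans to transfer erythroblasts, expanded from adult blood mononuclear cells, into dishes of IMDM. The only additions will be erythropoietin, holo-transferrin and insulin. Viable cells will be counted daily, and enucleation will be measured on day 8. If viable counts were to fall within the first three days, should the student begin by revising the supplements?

Yes, the supplements come first. The base deserves attention when cultures supplied with serum or plasma enucleate modestly, since human plasma-like medium then roughly doubles the day 8 fraction obtained in IMDM. This recipe, however, contains no serum, plasma or other cholesterol source. Without one, viable counts fall within three days in human plasma-like medium too, so exchanging bases would not rescue it. The student should keep IMDM for now, restore a cholesterol source, such as the conventional 10% serum or plasma, and repeat the daily counts to confirm survival.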